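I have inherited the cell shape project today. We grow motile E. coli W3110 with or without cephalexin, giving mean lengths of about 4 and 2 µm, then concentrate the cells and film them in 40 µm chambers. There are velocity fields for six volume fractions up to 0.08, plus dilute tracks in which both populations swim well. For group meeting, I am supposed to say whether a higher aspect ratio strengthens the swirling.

Before overlaying the curves, I need to know whether length is all we changed. Cephalexin elongation can strongly increase autoaggregation through Antigen 43, and cells stuck together could look like cells swimming together. The size and even the direction of that bias are uncertain. Our dilute tracks cannot settle it, because those cells rarely meet, and dividing by dilute values cannot remove something that grows with encounters.

So I will first inspect both cultures for clumps at 0.08, after our longest filming time. If they stay dispersed, the strain is fine. If Antigen 43 is clumping them, I will repeat both lengths in Δflu, which lacks it. The untreated mutant must match its parent in collective motion and chemotaxis, and the elongated mutant must swim normally and remain dispersed.

Then I can compare flow spectra at matched volume fraction, taking the normalized energy at the vortex peak minus its dilute value. I should not assume that longer means stronger. Dispersed long cells may swirl equally or less, though the evidence is too narrow to skip measuring ours.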